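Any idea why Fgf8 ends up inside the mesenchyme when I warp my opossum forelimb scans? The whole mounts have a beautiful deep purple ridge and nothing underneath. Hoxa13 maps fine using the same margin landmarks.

My bet is that the beautiful ridge is overstained for scanning. Dense purple precipitate blocks the autofluorescence that defines the limb edge, so margin landmarks become unreliable and ridge signal tends to map into the mesenchyme. It can also smear inward during reconstruction. Hoxa13 is broad and mesenchymal, so it would hide a similar error.

Overlay signal and anatomy before warping. If the outline has a dark gap at the ridge, move those landmarks to unstained tissue nearby. If the signal already spreads inward, try near-infrared transmission on these specimens. Develop the next batch only to pale purple, or use fluorescent tyramide detection, omitting glutaraldehyde to limit background.

If both channels look clean, check the reference's stage and use a stiffer warp, because the opossum ridge is so slight that a few voxels of error will bury it. Even with fluorescence, warping can't reliably separate touching layers, so confirm the tissue on sections.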